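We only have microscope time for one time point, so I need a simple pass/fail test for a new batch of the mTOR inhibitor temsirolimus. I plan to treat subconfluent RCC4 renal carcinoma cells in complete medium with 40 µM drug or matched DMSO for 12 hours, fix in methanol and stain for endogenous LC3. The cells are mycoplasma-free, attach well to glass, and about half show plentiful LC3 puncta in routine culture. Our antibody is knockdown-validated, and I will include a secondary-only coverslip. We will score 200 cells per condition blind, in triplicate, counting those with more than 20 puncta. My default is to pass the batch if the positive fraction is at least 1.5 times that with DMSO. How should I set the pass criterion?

An LC3 punctum count measures the autophagosomes present at the moment of fixation, which depends on both formation and lysosomal clearance. Antibody validation, the secondary-only coverslip and blind scoring establish that the puncta are real, but cannot show which rate has changed.

Consider first whether a good batch could fail. If about half the control cells score positive, a 1.5-fold rise requires about 75%, against a ceiling of 100%. Counting error on 600 cells is only about two percentage points, so precision is adequate. The difficulty is biological. These cells already carry many autophagosomes, and mTOR inhibition can accelerate clearance as well as formation. After 12 hours, active drug could leave the count higher, unchanged or lower.

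Next, consider whether a bad batch could pass. Temsirolimus inhibits mTORC1 at low nanomolar concentrations, so at 40 µM a batch retaining only 1% of its activity would still supply a saturating 400 nM. Tens of micromolar also risk off-target stress and toxicity, which can cause puncta to accumulate regardless of mTORC1 inhibition.

Moving the threshold cannot correct errors in both directions. Adding bafilomycin to parallel coverslips would help separate formation from clearance, but with so many cells already positive, the score would probably saturate, and the dose problem would remain.

A more direct readout is phosphorylation of ribosomal protein S6, which depends largely on mTORC1 through S6 kinase. It should be strong in subconfluent cells in complete medium and fall with active drug. It also needs only one time point and one imaging session.

The pass criterion should therefore be set on phospho-S6 instead of LC3. Treat with about 10 nM temsirolimus or matched DMSO for 12 hours, fix as the antibody requires, and measure background-subtracted intensity per cell, blind and in triplicate. Include a trusted batch, or rapamycin, as the reference. Provided that reference clearly suppresses the signal, pass the new batch if it achieves at least 80% of the reference reduction, a practical tolerance to be fixed before imaging.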